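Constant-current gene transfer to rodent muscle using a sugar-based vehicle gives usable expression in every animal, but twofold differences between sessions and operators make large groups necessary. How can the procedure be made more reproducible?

The best first step is to pulse immediately after injecting, with the electrodes in a fixed position relative to the bolus. A sugar vehicle creates a poorly conducting pocket that raises the local field at a given current. That advantage can be gone within five minutes, probably as the pocket disperses and gains tissue ions, and even a minute's wait can cut expression enough to explain your spread.

In order of priority, I would make these changes:

1. Time the injection and pulses. Arm the stimulator first and record every delay. For mouse tibialis anterior, a reasonable start is 25 µL over 15 seconds, pulsing as soon as the injection ends. A syringe pump removes much of the operator effect.
2. Fix the geometry. Use a rigid holder with a depth stop, ideally joining the injection needle and electrodes, and keep limb position and orientation to the fibers constant.
3. Prepare one batch of injectate. Freeze single-use aliquots of endotoxin-free plasmid in isotonic vehicle, measuring the final concentration and conductivity, since residual salt weakens the vehicle's effect.
4. Record voltage and delivered current. Resistance no higher than in uninjected muscle suggests late pulsing, leakage or a missed bolus, while unusually high resistance suggests poor contact or fouling. Clean or replace electrodes on a schedule, and define exclusions beforehand.
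5. Standardize the animals and readout. Match age, sex, body temperature and harvest day, and assay whole muscles or sections at fixed levels against a common standard.
6. Design around the remaining variation. Randomize treatment and control to opposite legs for locally acting products, balance groups within sessions, and include session and operator in the analysis. A co-delivered reporter can normalize delivery if treatment doesn't affect it.

To find the main source, have two operators treat opposite legs of three or four animals on each of three days with one luciferase batch, then assay everything together. A consistent difference between operators implicates technique, while shared daily shifts implicate preparation, equipment or animals. Sensitivity to timing may vary with muscle, volume and electrodes, so check resistance and expression at delays of zero, one and five minutes in separate muscles.

If expression remains patchy, test hyaluronidase pretreatment, rechecking resistance and damage because its diluent can alter conductivity.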